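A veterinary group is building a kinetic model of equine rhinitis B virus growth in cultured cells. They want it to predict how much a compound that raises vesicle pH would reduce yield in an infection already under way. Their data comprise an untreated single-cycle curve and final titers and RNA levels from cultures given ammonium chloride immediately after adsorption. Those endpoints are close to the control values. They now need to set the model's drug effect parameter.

Let untreated material accumulate at relative rate r(t), so that ln(final/initial) is the integral of r(t) up to harvest time T. For drug added at time s, write the rate as q(t, t − s), since the response may depend on both infection stage and exposure duration. Subtraction gives:

E(s) = log10(treated/control) = (1/2.303) × integral from s to T of [q(t, t − s) − r(t)] dt.

The existing data supply only E(0). At the middle of exponential growth, m, this involves q(m, m), whereas fresh treatment involves q(m, 0). Nothing forces these to be equal. Thus E(0) can be near zero while E(m) is strongly negative, and setting the drug effect to zero could spoil the very prediction requested.

Measure E(s) by starting separate cultures on drug after adsorption, before the rise, at m, at the rise's end and on the plateau. Space starts closely, match medium changes and harvest at T. Fit the model to the whole series.

Evidence for this behavior is limited, so let those measurements decide. Before extending the fit to other compounds, verify vesicle pH and repeat with bafilomycin.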